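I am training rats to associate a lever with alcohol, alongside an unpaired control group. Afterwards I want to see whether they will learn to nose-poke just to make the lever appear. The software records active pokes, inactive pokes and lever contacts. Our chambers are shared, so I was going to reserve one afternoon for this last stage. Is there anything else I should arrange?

Reserve about four consecutive test days. The first session suffers least from extinction, but with alcohol cues it can miss conditioned reinforcement. The preference may turn up midway and fade, or wait until day four. It may also occur only in sign-trackers, so identify those lever-engaging rats from training records first.

Test without alcohol. Give 2.5 seconds of lever for each of the first three active pokes, then switch to variable-ratio 2. Allow 30 minutes from the first active poke, or 60 in total if none occurs.

Subtract the controls' active-minus-inactive score from that of the paired rats. Analyze group, aperture and day jointly, using planned, corrected comparisons that include sign-trackers versus other paired rats. Touching the earned lever shows only attraction.

A short habituation visit won't reliably save you those days, and nobody has established that exploring the new apertures causes the lag. Findings also vary. The lag was seen in one lab's alcohol work, whereas other labs routinely get food-cue effects in one session without mentioning habituation. Plot both apertures daily to see what holds in your chambers.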